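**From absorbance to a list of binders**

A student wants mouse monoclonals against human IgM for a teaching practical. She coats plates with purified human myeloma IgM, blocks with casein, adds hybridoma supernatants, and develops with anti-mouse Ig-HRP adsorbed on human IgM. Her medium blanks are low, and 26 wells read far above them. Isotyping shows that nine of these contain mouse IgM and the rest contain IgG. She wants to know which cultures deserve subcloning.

The usual approach treats signal above the negative controls as evidence of antigen binding. Its flaw is that anti-mouse Ig reports all retained mouse antibody, however it was retained. Whether that matters follows from what is on the plate.

Below saturation, the reading is approximately

A = B + k(S + C + N),

where B is reagent background, k is the detector response, S is mouse antibody bound to antigen, C is mouse antibody held by a capture reagent, and N is antibody that sticks nonspecifically.

The term C matters when polyclonal anti-human IgM is used to capture the antigen. Such serum can bind mouse IgM even after adsorption on mouse Ig, so any IgM secretor may score. That design calls for an additional detector that ignores IgM, such as protein G-HRP with an F(ab')2 coat.

This student put purified antigen directly on the plastic. There is no capture antibody, so C = 0 and

A − B = k(S + N).

Only ordinary background and sticking remain, and she can proceed in the standard way.

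1. She estimates B from the medium blanks. Their low readings also show that the conjugate is not appreciably binding the human IgM.
2. She runs irrelevant mouse IgG and IgM at supernatant-like concentrations and sets her usual cutoff, such as the negative-control mean plus three standard deviations. A known anti-human IgM antibody serves as the positive control.
3. She repeats the 26 hits on antigen-coated and casein-only wells. The latter give an estimate of sticking for each supernatant.
4. She subclones cultures with reproducible, antigen-dependent signals, then checks specificity on other human immunoglobulin classes and on IgM-positive and IgM-negative cells.

The nine IgM wells are legitimate candidates alongside the seventeen IgG wells. Her existing conjugate is the right detector, and switching to protein G would only hide any real IgM binders.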